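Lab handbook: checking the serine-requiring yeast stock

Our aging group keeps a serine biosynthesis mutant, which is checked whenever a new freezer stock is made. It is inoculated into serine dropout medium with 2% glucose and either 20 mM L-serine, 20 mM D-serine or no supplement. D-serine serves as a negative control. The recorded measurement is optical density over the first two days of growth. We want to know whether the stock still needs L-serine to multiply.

Use D-serine as the negative control in the ordinary way. It becomes a doubtful baseline when the measurement is survival in spent medium, because doses of about 10–30 mM can lengthen stationary-phase lifespan. This check measures growth. D-serine does not replace the missing nutrient even at those doses, so it suits the purpose.

1. Streak the stock on complete medium and start three cultures from separate colonies. Start the parent strain too, because its growth will show that the dropout medium is otherwise adequate.

2. Wash the cells twice in sterile water. Serine carried over from the starter could allow a few divisions and blur a negative result.

3. Inoculate all three media at the same low density, such as an OD600 of 0.05. Equal starting densities make the final readings comparable.

4. Include a cell-free blank of each medium. These supply the background reading and reveal contamination.

5. Shake at 30 °C and read the density at intervals for two days. Dilute dense samples into the instrument's linear range so that strong growth is not underestimated.

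6. Subtract the blanks and compare the curves. The mutant should grow with L-serine and show little or no growth with D-serine or without supplement. The parent should grow without added serine.

7. Accept the stock if that pattern holds. If the mutant grows everywhere, check its identity and the medium, since either could explain the missing requirement. If it grows nowhere, check the starter's viability and the L-serine solution.

8. Record that the stock requires serine and that the D-isomer does not substitute for growth. That answers the question, and no survival assay or additional dose series is needed to release the stock.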